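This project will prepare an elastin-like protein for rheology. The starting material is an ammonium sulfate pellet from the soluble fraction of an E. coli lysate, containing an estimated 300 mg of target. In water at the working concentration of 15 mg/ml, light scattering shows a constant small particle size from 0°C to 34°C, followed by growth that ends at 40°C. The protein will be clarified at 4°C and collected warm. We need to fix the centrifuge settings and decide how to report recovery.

The customary choice is a full 30-minute cold spin, with nearly all the target expected in the supernatant. That choice is appropriate here.

Long spins become costly when a hydrophobic construct starts aggregating near the centrifuge temperature. Early aggregates then sediment progressively, even from clear solutions, and shortening the spin saves product. Our protein shows no particle growth until 34°C at its working concentration. It has a margin of 30 degrees, which slight rotor warming will not close. A shorter spin should gain little and could leave more debris, so we will use the ordinary procedure.

1. We will resuspend the salt pellet in about 7.5 ml of cold water per gram, let it dissolve, and adjust to 15 mg/ml. We will record the volume and save an input sample.
2. We will centrifuge for 30 minutes at 17,000 g and 4°C, then confirm that the sample stayed cold.
3. We will run the supernatant and resuspended pellet on a gel. After correcting target band intensities for dilution and fraction volume, we will calculate loss as the pellet amount divided by the sum of both fractions.
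4. We will estimate supernatant mass as 300 mg × (1 − loss). We expect a value near the input, apart from handling losses and liquid trapped in the pellet.
5. We will hold the supernatant at 45°C for 30 minutes and spin for 20 minutes in equipment rated to maintain that temperature. Room temperature would be too cool to collect this protein.
6. We will redissolve the product in cold water, assess purity by densitometry, and read A260/A280 to check for nucleic acid.

Overall recovery will be reported as final target mass divided by input target mass, and labeled approximate because it depends on gel estimates.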